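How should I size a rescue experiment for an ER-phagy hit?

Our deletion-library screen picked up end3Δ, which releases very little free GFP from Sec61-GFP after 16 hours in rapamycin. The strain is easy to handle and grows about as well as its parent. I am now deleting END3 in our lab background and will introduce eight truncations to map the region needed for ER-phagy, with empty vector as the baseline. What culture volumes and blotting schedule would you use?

**Best answer:** Expect your empty-vector baseline to die overnight. An end3 null should be temperature sensitive, so your healthy library copy has probably acquired a suppressor. The remake will lack it, and your blots could end up mapping survival. Bigger cultures would contain the same dead fraction.

Suppression is only an inference, so spot the parent, library copy and fresh knockouts at 25°C and 37°C. Count dead cells early and late in rapamycin before choosing volumes.

Plan to express the truncations in a strain whose endogenous End3 carries an auxin-inducible degron. Depleting Pan1 alongside End3 has worked, but would complicate rescue, so check whether End3 depletion alone gives a defect that full-length End3 corrects. Give 250 µM auxin for 90 minutes, confirm depletion, and add 200 ng/mL rapamycin. Score the percentage of Atg11 puncta overlapping Atg40 at zero and three hours. Rescue should restore a roughly threefold rise. Include vehicle and auxin-treated, degron-free controls.

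This maps an early step. Measure 16-hour degradation in the milder myo5Δ, and check bulk autophagy by GFP-Atg8 cleavage.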